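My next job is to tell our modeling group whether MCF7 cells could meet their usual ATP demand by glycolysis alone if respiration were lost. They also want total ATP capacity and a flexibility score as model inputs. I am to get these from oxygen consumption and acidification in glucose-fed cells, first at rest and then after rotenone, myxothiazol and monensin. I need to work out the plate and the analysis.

All three answers rest on glycolytic capacity, and the standard calculation may overstate it. After these drugs, MCF7 cells with no sugar can still appear to have about a sixth of the capacity of glucose-fed cells. That is enough to matter if supply only narrowly beats demand, so I need to measure this floor myself.

First, I will lay out 10 mM glucose wells, wells with only 2 mM glutamine, and blanks without cells. All will be starved for 25 minutes before receiving fuel, then 1 µM rotenone plus 1 µM myxothiazol, then 100 µM monensin.

Second, I will calculate demand, D, as oxidative plus glycolytic ATP production in glucose wells before the drugs. Nothing extra comes off D, because the floor belongs to the drug-treated state. Oxidative capacity, O, needs its usual respiration measurement and also stays unadjusted.

Third, I will inspect the glutamine wells after monensin. If they look like blanks, with cells still attached and glucose wells responding, I can proceed normally. If they are clearly higher, I will convert their signal to ATP units and report it as F.

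Fourth, with G as the glucose capacity, I will give both G and G − F, both O + G and O + G − F, and flexibility calculated from each pair. Nobody knows whether glucose wells contain F, so the lower figures show only how sensitive the inputs are.

Fifth, I will compare G − D with F. If the margin is much larger than F, I can say that glycolysis covers demand.

Finally, a narrow margin, a changed conclusion or a model that depends on absolute capacity means measuring lactate. I will compare its release with proton production over the same post-drug interval in both fuels. Agreement in glutamine wells would suggest temporary glycolysis from stores. Where there is about one lactate per proton I will pass on the original value, and where acid clearly exceeds lactate I will remove the excess first.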